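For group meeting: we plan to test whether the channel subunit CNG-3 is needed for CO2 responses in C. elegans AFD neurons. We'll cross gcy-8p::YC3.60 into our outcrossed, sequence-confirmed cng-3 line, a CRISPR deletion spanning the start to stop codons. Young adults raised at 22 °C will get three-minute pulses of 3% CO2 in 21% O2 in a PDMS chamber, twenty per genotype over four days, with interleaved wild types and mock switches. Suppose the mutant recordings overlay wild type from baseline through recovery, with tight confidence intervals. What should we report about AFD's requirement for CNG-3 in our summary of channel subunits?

Matching traces could mean that AFD manages without CNG-3, or that we never really removed the protein. With a partial deletion we would worry about a truncated product or a downstream start, but our allele takes out the entire coding sequence and has been sequenced and outcrossed. Once it is homozygous in the reporter strain, there is nothing left to make a subunit from.

We could also get agreement if both genotypes were responding to something other than CO2. AFD is exquisitely sensitive to temperature, so slight cooling or a flow change at the valve is a serious candidate. The mock switches address exactly that, and holding oxygen at 21% removes another competing stimulus. Acidification can dim the yellow half of cameleon regardless of genotype, but that should give a simple ratio dip that relaxes on washout. It would not readily mimic AFD's characteristic dip, subsequent rise and overshoot when CO2 is removed, and we will have the whole time course in front of us.

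Might a ceiling be concealing a difference? YC3.60 could compress a large peak, but a meaningful loss of current ought to show somewhere in the onset or recovery, and we are supposing that these overlay too. Twenty animals per genotype, interleaved over four days and giving tight intervals, leave little room for a substantial defect lost in noise.

Finally, TAX-2 and TAX-4 might form adequate channels without CNG-3, or another subunit might take its place. Either would explain why it is dispensable without making it any less so. That possibility only stops us from claiming that CNG-3 is absent from the native channel, and we do not need double mutants to answer the question we asked.

We can therefore report with good confidence that CNG-3 is not required for AFD calcium responses to 3% CO2 in young adults raised at 22 °C. We should enter it in the summary as a clear negative result, with no further experiments attached.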